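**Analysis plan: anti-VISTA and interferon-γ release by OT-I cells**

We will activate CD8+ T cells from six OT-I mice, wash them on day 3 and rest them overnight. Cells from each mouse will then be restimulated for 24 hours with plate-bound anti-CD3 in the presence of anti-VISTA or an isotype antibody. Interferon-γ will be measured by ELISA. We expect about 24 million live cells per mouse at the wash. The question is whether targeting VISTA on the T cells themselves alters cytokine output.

**Rationale.** The comparison is meaningful only if VISTA survives the rest. Activated mouse CD8+ cells can upregulate it and hold it for at least 72 hours in dense culture, yet lose it within 24 hours when seeded under about 3 × 10⁶/mL. A conventional rest at 0.5–1 × 10⁶/mL could therefore produce an apparently inactive antibody and a false impression that activation had shut VISTA off.

**Calibration.** Because only one laboratory's work supports the threshold, we will first plate spare blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL in the assay plates. We will stain against isotype before plating, at 24 hours and at 48 hours, then adopt the lowest density that maintains both VISTA and viability.

**Handling.** Unless calibration indicates otherwise, the following rules apply.

1. After each wash or split, the volume in mL will not exceed the live count divided by 3 × 10⁶. For 24 million cells, the limit is 8 mL.
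2. Both rest and restimulation will use flat-bottom 96-well plates, starting with 6 × 10⁵ cells in a final 200 µL, antibody included. Both arms will have identical densities.
3. Any larger vessel will also receive about 2 × 10⁶ cells/cm², as a precaution, since the roles of contact and soluble factors are unknown.
4. We will inspect medium color and viability daily and feed by replacing part of the medium without increasing the volume.

**Target verification.** Untreated companion wells will be stained before reseeding, at dosing and at harvest. Treated wells are unsuitable because bound antibody may block detection.

**Inference.** We will compare log interferon-γ concentrations by a paired t-test across mice and report the geometric mean ratio with its 95% confidence interval. Preparations lacking VISTA in companion wells will be reported as uninformative and repeated. They will not count as evidence against an antibody effect.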